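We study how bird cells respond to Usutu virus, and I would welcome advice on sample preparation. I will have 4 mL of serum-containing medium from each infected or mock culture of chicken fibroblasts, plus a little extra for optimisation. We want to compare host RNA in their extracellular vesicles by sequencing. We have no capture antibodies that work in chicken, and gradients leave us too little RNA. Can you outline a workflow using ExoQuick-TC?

What stands out is that Usutu is an enveloped flavivirus closely related to West Nile virus. Its particles will precipitate with your vesicles, taking up sequencing depth and perhaps contributing host RNA of their own. Deleting viral reads fixes neither problem. However, the virions should break at a temperature that vesicles can withstand.

The key is to have RNase present throughout heating. The enzyme cannot penetrate intact virions, and heat by itself leaves viral RNA behind even when no plaques form.

Take infected and mock samples through the same steps, so that processing is not mistaken for biology.

1. Clear the medium for 1 hour at 5,000 × g and 4°C.
2. Mix in RNase A to 1 U/mL. Leave out detergent, which would open the vesicles.
3. Keep the tubes at 56°C for a full hour.
4. Remove denatured serum protein with 15 minutes at 3,000 × g and 4°C, saving the liquid.
5. Precipitate that liquid with ExoQuick-TC as directed.
6. Draw off all the supernatant and add strong denaturant directly to the pellet, so that carried-over RNase cannot digest the cargo.

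The approach rests on limited, largely qualitative evidence with West Nile virus, so use your extra medium first. Prepare pellets after no treatment, heat only, and heat with RNase, and run both plaque assays and Usutu RT-PCR. Proceed if the untreated pellet is positive in both and the fully treated pellet is negative in both. Retain your normal containment until inactivation is confirmed.

Also look for intact particles of roughly 100 nm by electron microscopy, stain with an RNA-selective dye, and blot for CD9, CD63 and Hsp70 where antibodies permit. Compare several host RNAs by RT-qPCR in treated and untreated mocks, since selective loss is possible, although some decline may reflect digestion of external RNA.

You will obtain a mixed vesicle population suitable for host profiling. It cannot tell you whether untreated vesicles carry Usutu RNA, and its proteins may no longer be active.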